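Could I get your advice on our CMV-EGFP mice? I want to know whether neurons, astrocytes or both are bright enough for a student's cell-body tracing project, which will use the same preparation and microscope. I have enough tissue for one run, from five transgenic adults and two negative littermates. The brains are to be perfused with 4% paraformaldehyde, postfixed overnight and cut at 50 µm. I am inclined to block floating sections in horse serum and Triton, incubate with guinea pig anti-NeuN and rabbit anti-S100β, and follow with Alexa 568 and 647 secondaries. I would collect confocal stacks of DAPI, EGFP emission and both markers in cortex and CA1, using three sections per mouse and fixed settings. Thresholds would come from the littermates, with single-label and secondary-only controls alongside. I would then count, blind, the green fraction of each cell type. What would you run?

Your design measures what the student will depend on, which is native EGFP after this fixation on this microscope. Overnight paraformaldehyde may dim it, and an anti-GFP antibody would reveal more expressing cells, but amplification would overstate what the student can see. CMV-driven expression can also be patchy and vary between animals, so a low green fraction could well be the true answer, and five mice should give you a fair sense of its consistency.

Antibody access is a plausible weakness. Densely packed CA1 neurons can soak up anti-NeuN near the surfaces and leave the middle of a section pale. That would worry me in much thicker tissue or with a brief incubation, but floating 50 µm sections in Triton usually stain adequately. Since you are counting green cells among marker-positive cells, weak central staining should mostly reduce your sample without biasing the fraction much.

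False green signal also seems well covered. The littermates will show autofluorescence, the single-label controls will expose bleed-through or cross-reaction between the guinea pig and rabbit reagents, and the secondary-only sections will show nonspecific binding. Bright neuropil could make a negative cell look positive, but confocal planes with DAPI should let you tell a filled soma from a green surround. S100β labels some oligodendrocyte-lineage cells too, although I doubt they would change your conclusion in these gray matter regions, and it outlines cell bodies better than GFAP would.

Clearing the littermate threshold does not guarantee a traceable outline, but the same stacks will show you that directly, without using more tissue.

I would run it exactly as you describe, with EGFP unamplified and settings fixed. Read the green fractions by mouse and region, and point the student toward whichever cell type, or both, consistently shows green cell bodies distinct from their surroundings.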